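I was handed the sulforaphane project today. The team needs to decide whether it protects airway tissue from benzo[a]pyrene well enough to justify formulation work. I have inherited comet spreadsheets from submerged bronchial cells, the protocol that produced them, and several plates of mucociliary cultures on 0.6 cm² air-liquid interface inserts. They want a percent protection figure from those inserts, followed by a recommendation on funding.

I should cut the repair inhibitors to about 0.25 mM hydroxyurea and 2.5 µM AraC, and confirm that level before testing protection. The inherited 1 mM/10 µM is fine for monolayers, but in differentiated cultures it damages the vehicle controls too. Slow division is no reason to add more.

This matters because I will calculate protection as 100 × (1 − net damage with sulforaphane / net damage without), subtracting the matching control each time. If background crowds out the benzo[a]pyrene response, my denominator shrinks and the funding decision rests on noise. Omitting inhibitors could erase that denominator too.

The quarter-strength figure is only lightly tested, so I'll try zero, eighth, quarter, half and full strength basally for the 24 hours. Each gets vehicle or 0.57 µg/cm² benzo[a]pyrene apically, which means 45 µL of 7.6 µg/mL. I want clear separation, healthy tissue and controls around 20% tail DNA.

Even then, fewer trapped breaks could mean slower excision, so I'll ask for a direct adduct measurement before claiming protection.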